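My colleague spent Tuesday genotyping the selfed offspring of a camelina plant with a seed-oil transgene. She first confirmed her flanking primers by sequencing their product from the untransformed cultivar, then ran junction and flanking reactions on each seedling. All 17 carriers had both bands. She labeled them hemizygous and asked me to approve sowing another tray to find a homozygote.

She should first sequence the flanking bands from those carriers, since about a third ought to be homozygous. Camelina is hexaploid, and a homeolog can amplify at the expected size once the transgene interrupts both target copies. Her cultivar check could not detect this, because the intact target outcompeted its relatives. She should compare each read with all three subgenomes. Plants showing only homeolog bases at diagnostic sites are probably the homozygotes she wants. If every read matches the target, she should suspect an abnormal insertion and favor another event.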